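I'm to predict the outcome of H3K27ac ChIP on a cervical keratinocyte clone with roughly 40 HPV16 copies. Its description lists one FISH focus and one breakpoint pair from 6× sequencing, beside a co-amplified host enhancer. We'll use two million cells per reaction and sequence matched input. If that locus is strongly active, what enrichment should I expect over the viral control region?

Amplification alone could raise a peak, but dividing by matched input takes care of that.

I'm less comfortable reading a signal from identical sequences as though they had one address. Such a signal averages over every source, including any that the map omits. Here the omission could be a virus-only tandem array, probably easy to miss at 6× because only its two ends meet host DNA. If it exists and is silent, it adds input and little ChIP signal. I'd then see modest viral enrichment beside a strong flank, and wrongly call the mapped copies weakly active.

So I can't predict a value yet. A lone focus and breakpoint pair don't put all 40 copies in one array, even if flanking copy number agrees. Using the ChIP passage, I'll divide them up by single-cutter Southern, comparing junction bands with the 7.9 kb band, with a non-cutter lane for episomes. I'll also classify about a hundred virus-positive fibers by fiber-FISH as alternating or virus-only. For the locus's own activity, I'll rely on junction-spanning fragments and flanking DNA.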